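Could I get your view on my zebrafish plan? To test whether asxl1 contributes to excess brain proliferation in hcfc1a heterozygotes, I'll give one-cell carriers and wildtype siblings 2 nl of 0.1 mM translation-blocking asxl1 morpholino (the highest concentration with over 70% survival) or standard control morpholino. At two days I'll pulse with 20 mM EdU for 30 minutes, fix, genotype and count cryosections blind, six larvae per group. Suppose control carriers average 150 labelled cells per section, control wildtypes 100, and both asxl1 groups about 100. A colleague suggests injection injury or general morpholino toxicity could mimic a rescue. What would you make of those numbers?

The count depends on embryos surviving injection, brain cells entering S phase, EdU reaching those cells, and labelled nuclei remaining to be sectioned. Injection injury acts at the first step, but control carriers receive the same needle, volume and morpholino chemistry and still show 150 cells against 100. Neither injury nor sequence-independent toxicity therefore erases the excess.

The asxl1 oligo could have toxicity of its own, which the standard control would miss, particularly at a dose chosen near the survival limit. Cells might then arrest, die or take up less EdU in a delayed embryo. To explain the result, however, this would have to remove a third of the labelled cells in carriers and essentially none in wildtypes. General toxicity should lower both, as should losses during fixation, sectioning or detection. The unchanged wildtype count argues against all of these.

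Cells could also leave the count inside embryos that die. Selective loss of the most proliferative carriers would have to be severe to bring their mean down to 100 with over 70% survival overall, and it should leave a shortage of carriers at genotyping. That is possible but unlikely.

The numbers are best read as suppression of the carriers' excess proliferation, consistent with asxl1 contributing to it, and the colleague's explanation fits them poorly. The relevant comparison is the genotype-by-morpholino interaction, with a gap of 50 cells falling to about zero. A second, non-overlapping morpholino or an asxl1 mutant allele would strengthen the attribution to that gene.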